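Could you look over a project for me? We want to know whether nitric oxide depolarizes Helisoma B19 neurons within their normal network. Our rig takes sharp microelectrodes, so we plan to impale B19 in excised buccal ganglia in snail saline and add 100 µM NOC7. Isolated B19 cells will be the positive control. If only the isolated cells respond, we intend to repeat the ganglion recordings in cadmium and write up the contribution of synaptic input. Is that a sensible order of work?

A quick write-up would credit opposing synapses for a flat trace without testing whether the tissue's own NO production was responsible. In whole-cell recordings from ganglia in L-15 medium, endogenous NO synthase activity hides B19's depolarization to 100 µM NOC7, and inhibiting the enzyme restores about 3 mV. That is unproven for your saline preparation, but it is the place to start.

1. Record both preparations in the same saline with the same dose. Read the isolated cells at about 30 seconds and 3 minutes to catch the initial and sustained phases. Wait for a steady baseline after impalement, since drift can swamp a few millivolts.

2. If the ganglia fail to respond, soak a new set for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole. This is the step that matters most.

3. Soak control ganglia in the solvent alone for the same period.

4. Note each resting potential, then apply 100 µM NOC7 again. It supplies NO despite the enzyme block. A response confined to the inhibitor group shows that masking occurs under your conditions too.

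5. Compare the baselines. If only inhibited cells respond, and they rest more negative by roughly the size of that response, take saturation by ambient NO as a working explanation. Recovery by itself leaves room for an inhibitory circuit that depends on NO.

Drop the cadmium, and do not substitute low-calcium saline. Both interfere with calcium entry into B19 itself. Even with no synapses present, 500 µM cadmium eliminates the sustained response and takes away about two thirds of the early one, so a flat trace in cadmium would tell you little.

Turn to synaptic input and changes caused by culturing if the response is still absent once you have confirmed enzyme block and donor access. For now, put the inhibitor incubation where cadmium stands in your schedule.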